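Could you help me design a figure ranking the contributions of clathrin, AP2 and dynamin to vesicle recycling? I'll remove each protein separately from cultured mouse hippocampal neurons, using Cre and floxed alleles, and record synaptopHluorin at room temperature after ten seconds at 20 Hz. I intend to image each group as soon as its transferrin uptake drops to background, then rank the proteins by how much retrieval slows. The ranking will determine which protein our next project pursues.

That schedule could wrongly put clathrin last. Transferrin uptake is mostly gone with a quarter of somatic clathrin remaining, when retrieval is still close to normal. With about an eighth remaining, retrieval loses most of its speed. Matching groups by their transferrin block therefore doesn't ensure a fair ranking. The outcome varies among labs, and depth may not account for that, so establish the clathrin curve yourself first.

1. Collect sister coverslips every day for about six days after Cre, aiming for 90% loss. Include the 75% stage around day four.
2. Measure uptake, retrieval and clathrin each day under your recording conditions. Quantify boutons alongside cell bodies, as their loss might lag.
3. Scale pHluorin traces to their peaks, since deeply depleted cells respond less to long trains. Graph both processes against remaining clathrin.
4. Where retrieval stalls, co-transfect wild-type heavy chain and look for control levels of clathrin and retrieval. Check that an acid wash quenches the leftover signal, showing that it is on the surface.
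5. Stain those cells for AP2 and dynamin. Neither should be reduced, or you can't assign the defect to clathrin alone.

Measure residual protein in the other two knockouts as well, without assuming that clathrin's thresholds apply to them.

Is going deeper sure to work? No. It reveals a dependence that 75% loss misses in this preparation, but your cultures may behave differently. Even a rescued block doesn't locate the failing step and could be an indirect effect of days without clathrin, so a claim of direct action needs acute inactivation.

If uptake and retrieval decline together, keep transferrin as your guide for clathrin. If retrieval holds throughout, state the loss it withstands and leave clathrin unranked. If it collapses only near 90% loss and is rescued, use that depth in your figure.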